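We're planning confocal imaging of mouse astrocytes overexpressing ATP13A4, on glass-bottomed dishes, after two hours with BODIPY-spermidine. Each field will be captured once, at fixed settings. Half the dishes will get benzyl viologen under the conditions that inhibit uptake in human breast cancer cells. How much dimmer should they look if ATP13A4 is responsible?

Reply: Photobleaching would be most people's first thought, but single, identical exposures make it a minor issue. I'm less comfortable with expecting an inhibitor to behave alike in unrelated cells. Cargo can reach the same transporter by different paths, and a drug that closes one may leave another open.

Benzyl viologen may be such a drug, though that is unproven. Your astrocytes might not dim at all, and you would wrongly dismiss ATP13A4. This is only a suspicion for astrocytes, but the compound does inhibit native uptake in a breast cancer line while leaving ATP13A4-overexpressing breast epithelial cells unaffected.

Add dishes pretreated for 30 minutes with 10 µM MGBG, a competing substrate effective in both breast settings. Try each drug against vehicle in unmodified astrocytes, wild-type overexpressers and a catalytically dead control, watching viability throughout. A useful blocker should move wild-type fluorescence toward the mutant's. If wild type is much brighter and a drug changes nothing, trust the genetic comparison.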